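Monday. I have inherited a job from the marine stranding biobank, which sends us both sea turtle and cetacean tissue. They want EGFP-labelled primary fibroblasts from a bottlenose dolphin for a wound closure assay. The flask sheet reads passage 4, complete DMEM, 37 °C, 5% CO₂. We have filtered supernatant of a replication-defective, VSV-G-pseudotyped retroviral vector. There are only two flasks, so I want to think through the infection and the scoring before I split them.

My first question is whether the cells and the vector want different temperatures. They do with the biobank's turtle fibroblasts, which live near 26 °C. A mammalian retroviral vector delivers poorly there, possibly because its enzymes need more warmth, so I would give those cells 12–20 hours at 37 °C and then cool them again.

These dolphin cells are already maintained at 37 °C. Their normal incubator suits the vector, and I have no reason to spend scarce material on a temperature series. I will infect them where they grow.

First, I will seed a six-well plate and wait for roughly 40% confluence, so that the cells are still dividing when the vector arrives. The second flask stays in reserve.

Next, in the biosafety level 2 cabinet, I will give replicate wells 2 mL each of a one-to-one mixture of supernatant and complete medium. I will start polybrene at 4 µg/mL, the low end of the customary 4–8 µg/mL. One vector-free well will get polybrene and another will get plain medium. Those will show me any reagent toxicity and the background fluorescence.

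The plate then goes back into humidified 5% CO₂ at 37 °C for 16 hours. In the morning I will swap the inoculum for 2 mL of fresh medium and put it on the same shelf.

At about three days I will divide the number of live green cells by the total number of live cells. I will repeat the count between days five and seven to see that expression persists and the cells are multiplying. If labelling is weak, I will confirm that the incubator held its setting, then look at vector dose and cell health.

Before handing the culture over, I will compare its appearance and karyotype with those of the reserve flask.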